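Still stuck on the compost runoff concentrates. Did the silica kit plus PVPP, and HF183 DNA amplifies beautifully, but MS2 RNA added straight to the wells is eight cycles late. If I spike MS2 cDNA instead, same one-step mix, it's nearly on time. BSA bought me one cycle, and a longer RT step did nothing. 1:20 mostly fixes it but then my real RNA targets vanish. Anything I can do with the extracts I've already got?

Yes, they're probably salvageable, and I'd try T4 gene 32 protein (gp32) first. Your cDNA result points to the RT step, most likely inhibition by leftover humics, with RNase carryover second.

To distinguish them, incubate MS2 RNA in neat extract for 30 minutes at 37 °C, dilute 1:50, and compare it with the same amount added after dilution. Extra delay suggests degradation, so add RNase inhibitor at about 1 U/µL and repurify through a guanidine-based kit. Otherwise, try these on aliquots:

1. Add gp32 to the master mix at 25 ng/µL final, with non-acetylated BSA at 400 ng/µL. It binds single-stranded nucleic acids and probably assists the RT. The benefit varies, so compare spiked extract and water with and without it, in triplicate.
2. Pass 50 µL through a dedicated humic removal column, such as Zymo OneStep PCR Inhibitor Removal. If it stays colored, follow with RNA SPRI beads at 1.8 volumes. Avoid alcohol precipitation, which brings humics along.
3. Switch to a tolerant RT, such as SuperScript IV, in a two-step reaction with 2 to 5 µL of extract per 20 µL. Your PCR already copes with this matrix. To stay one-step, try TaqMan Fast Virus mix, or double the RT if it comes separately.
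4. Combine the best option with a 1:3 or 1:5 dilution and run four to six wells to recover sensitivity.

Spike one aliquot before cleanup and another afterward to separate losses from inhibition, and aim for MS2 within one cycle of water. Confirm with spikes of your real targets, since MS2 can understate their inhibition. If nothing gets close, report negatives as inconclusive and re-extract any remaining concentrate with a soil RNA kit.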